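A fluffy yeast colony turns smooth when FLO11 is deleted, and many genes change expression. Yet deleting CIS3 gives similar smoothness with few changes. Losing Flo11 evidently does something more, possibly through feedback signalling. Whenever one alteration has several consequences, the one being studied can collect credit for them all.

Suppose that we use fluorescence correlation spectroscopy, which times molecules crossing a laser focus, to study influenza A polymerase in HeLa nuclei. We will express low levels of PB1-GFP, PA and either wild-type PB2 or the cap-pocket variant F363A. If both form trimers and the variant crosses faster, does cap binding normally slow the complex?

The cases match in reasoning, though not in mechanism.

| Role | Yeast | Polymerase |
|---|---|---|
| Intended loss | Fluffy shape | Cap binding |
| Tool | FLO11 deletion | F363A |
| Additional loss | Normal regulator expression | RNA polymerase II (Pol II) association |
| Quieter comparison | CIS3 deletion | F404A |

Faster passage could therefore be wrongly assigned to cap binding. In photobleached 293T cells, F363A moves about fourfold faster, probably partly because its normally assembled trimers hold little Pol II. F404A keeps Pol II and wild-type mobility. With different cells and another instrument, suspect the same and check.

Isolate the complexes from HeLa cells through tagged PB1, and compare endogenous Pol II per complex across replicates. Use a mutant that preserves it. One match is imperfect: smoothness is visible, whereas F404A's intended defect is disputed between labs. Before drawing anything from its normal mobility, show that your construct fails both a direct cap-binding assay and a cap-dependent transcription assay.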